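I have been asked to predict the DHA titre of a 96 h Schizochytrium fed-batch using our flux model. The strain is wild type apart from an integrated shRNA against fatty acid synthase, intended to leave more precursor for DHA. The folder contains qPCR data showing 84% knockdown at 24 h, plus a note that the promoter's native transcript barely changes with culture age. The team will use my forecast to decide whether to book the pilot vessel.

First I must lower the late knockdown that goes into the model. Silencing by an integrated shRNA weakens as a Schizochytrium culture ages, however flat the promoter's native transcript looks. Holding 84% throughout would restrict the synthase too tightly while oil accumulates, and could promise DHA we will never get.

My starting value is K(96) ≈ K(24) − 0.20, or 0.64. The proportional version, K(24)/1.2, gives 0.70. So the remaining transcript goes from 16% of the parental level to 30–36%. That is roughly a doubling, and I will let synthase capacity climb accordingly over the simulated run.

Does the adjustment fit this strain? The host lacks RNA-dependent RNA polymerase (RdRP), which amplifies silencing, and I will confirm in the strain record that nobody added one. Supplying it wins back around 20% at 96 h, which is where both formulas come from. That neither proves the cause nor defines a decay curve, and the evidence covers only one host strain. I will label my figure an estimate.

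Next I will rerun the model with losses of 5 to 35 points, meaning final knockdowns of 79% down to 49%. Those bounds are a judgement call, with the small loss included because some constructs hold up well.

If the booking decision flips within that span, I need real late data. I will request target mRNA at 24, 60 and 96 h from three independent transformants and the parent, then compute K(t) = 1 − R_shRNA(t)/R_parent(t) from normalised abundances. Passage records would be no substitute, since they compare cultures of equal age.

Should the titre require lasting repression, I will propose running this construct with and without an added RdRP through to harvest. To tune depth, we would cross several promoter strengths, usually the bigger lever, with several target positions and rank them during oil production.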